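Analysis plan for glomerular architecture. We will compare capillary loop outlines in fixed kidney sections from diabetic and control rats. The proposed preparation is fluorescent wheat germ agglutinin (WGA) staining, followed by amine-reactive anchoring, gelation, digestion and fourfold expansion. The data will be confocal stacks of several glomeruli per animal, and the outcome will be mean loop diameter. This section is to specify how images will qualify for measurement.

Qualification will rest on expanded images, because brightness before gelation does not predict what survives. In fixed mouse brain, standard anchoring retains WGA signal poorly, adding to the 64-fold dilution, and anchoring through streptavidin acrylamide gives brighter signal. Findings differ among laboratories, and neither effect is established for rat kidney, so we will test both.

Adjacent sections will receive three treatments:

1. The first will follow the proposed preparation.
2. The second will receive biotinylated WGA and then streptavidin acrylamide, with washes and no free biotin. Anchoring, gelation and digestion will follow, and a biotin-coupled dye will be applied before final washing and expansion.
3. The third will follow the second with WGA omitted, to measure nonspecific binding and endogenous biotin, which is abundant in kidney.

We will match acquisition settings and inspect signal through the depth. If both stains are faint, we will examine staining and penetration in ungelled sections. We will retain the proposed preparation if it delineates the loops. If it is too faint and the second clearly exceeds both others, all animals will receive the second.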